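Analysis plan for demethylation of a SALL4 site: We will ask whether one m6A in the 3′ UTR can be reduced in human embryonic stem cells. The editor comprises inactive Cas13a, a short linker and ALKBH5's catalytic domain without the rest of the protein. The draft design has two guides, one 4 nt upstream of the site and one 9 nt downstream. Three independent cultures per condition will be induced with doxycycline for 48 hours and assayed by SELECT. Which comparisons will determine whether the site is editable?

Neither draft guide covers the adenosine, which matters with a short-linker Cas13a fusion to the isolated domain. Although ALKBH5 prefers single-stranded substrates, this editor can demethylate with overlapping guides where flanking guides fail. The pattern is established at SOX2 and only indirectly supported elsewhere, so we will test it at SALL4.

The primary analysis will use two added 28-nt spacers, complementary to −14 to +13 and −17 to +10 relative to the adenosine. Two are needed because the best position is unknown. The draft guides will be secondary comparisons.

The outcome will be SELECT product divided by SALL4 abundance. Each guide will be compared with uninduced cells, a non-targeting guide and the same guide with inactive H204A. An increase indicates less methylation, but will not be reported as the fraction removed. If a flanking guide works, we will also assay neighbouring sites.

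Failure of the flanking guides alone will not count as resistance to editing. We will call the site editable if a guide reproducibly raises normalised product above all three controls.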